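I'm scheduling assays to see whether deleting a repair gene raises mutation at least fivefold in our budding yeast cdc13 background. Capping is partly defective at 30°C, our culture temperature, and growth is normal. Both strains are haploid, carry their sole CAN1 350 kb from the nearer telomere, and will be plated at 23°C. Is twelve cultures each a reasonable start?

You are counting rare events in a population described by its typical member, so I first asked whether an unusual minority could drive the count. In perception research, a handful of trials on which people time the wrong event can generate an apparent effect in the mean.

Capping mutants can contain such a minority despite growing well. Their hypermutable single-stranded DNA can pass 70 kb, lifting mutation about fourfold at 50 kb. But a tract has to reach the reporter to contribute, and the effect runs out by about 90 kb. Yours is nearly four times that far in.

So yes, start with twelve each. Calculate rates from μ = f/ln(Nμ), where f is mutant frequency and N is final cell number, and compare medians with 95% confidence intervals as usual.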